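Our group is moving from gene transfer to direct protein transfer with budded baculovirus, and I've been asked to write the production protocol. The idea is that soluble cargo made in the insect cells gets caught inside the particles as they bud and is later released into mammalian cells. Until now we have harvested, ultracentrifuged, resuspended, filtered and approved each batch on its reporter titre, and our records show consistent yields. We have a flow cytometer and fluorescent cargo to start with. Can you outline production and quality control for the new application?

The essential change is to move filtration ahead of the ultracentrifuge. A concentrate that has been filtered may titrate almost normally yet deliver very little protein, so your present routine could approve useless batches. The envelope probably gets damaged and leaks, though that hasn't been demonstrated.

**Design.** Drive the cargo from an insect-specific promoter such as polyhedrin, and a reporter of another colour from a mammalian promoter. You can then distinguish imported protein from new expression.

**Production.** Clear the harvest for 10 minutes at 4,000 × g and run it through 0.45 µm PVDF while still dilute. This may cost some cargo, but delivery remains good. Work aseptically from then on. Centrifuge in sterile tubes for 90 minutes at 80,000 × g, and ease the pellet from roughly 35 mL into 1 mL of ice-cold sterile PBS at pH 7.4. Dispense it directly, with no further filter.

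**Storage.** Allow up to two weeks at 4 °C. For longer, add 5% glycerol, freeze at −80 °C and retest delivery on thawing. Sterility isn't assured, so culture some of every batch and replace any that shows growth.

**Approval.** Put a dilution series on HEK293T cells and spin for 30 minutes at 600 × g. Require both cargo fluorescence at 4–8 hours and reporter fluorescence at 24 hours on your cytometer. Transducing units/mL = (0.1 × cells)/(mL of stock producing 10% reporter-positive cells). Verify packaging by checking that cargo travels with virions through a 20–60% sucrose gradient.

**Later changes.** Try each proposed step on half a batch, then dose both halves at identical transducing units per cell, below saturation. Dimmer cargo alongside an unchanged reporter means protein was lost. Reading the tube's fluorescence won't help, because leaked protein is still fluorescent. If your facility insists on terminal filtration, measure its cost this way, as no pore size is known to be harmless.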